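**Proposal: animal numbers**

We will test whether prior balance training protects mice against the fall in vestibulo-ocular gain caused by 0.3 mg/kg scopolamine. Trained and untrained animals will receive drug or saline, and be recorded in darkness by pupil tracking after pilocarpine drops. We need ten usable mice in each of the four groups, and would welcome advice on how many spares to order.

**Colleague's review**

Spares cover random losses, but this design blocks the receptor through which its own preparation works. Failures from that source follow the treatment, and replacements fail for the same reason.

Scopolamine will keep pilocarpine from properly contracting the muscarinic sphincter. Both drug groups will tend to have untrackable pupils, removing the comparison that would show protection.

Fix this before choosing a number. Add brimonidine 0.2%/timolol 0.5% to the pilocarpine, so that the dilator's adrenergic drive is also reduced. The evidence is reported experience, so pilot dose and timing in scopolamine-treated mice in darkness, starting at 1–2 μL of each drop, five minutes apart, with pilocarpine second. Base your spares on the losses in that pilot, and specify both drops for all four groups, baselines included.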